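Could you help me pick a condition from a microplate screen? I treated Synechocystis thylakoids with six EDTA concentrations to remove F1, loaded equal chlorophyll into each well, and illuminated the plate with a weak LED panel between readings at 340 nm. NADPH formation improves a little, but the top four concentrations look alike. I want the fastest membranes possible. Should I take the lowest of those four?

Choosing where the curve flattens is customary, but this plateau can mislead. EDTA detaches the phycobilisome antennae along with F1, so under weak LEDs, poorer light capture cancels much of the benefit of uncoupling.

Strip with 10 mM EDTA and wash into buffer containing 10 mM MgCl₂. Incubate treated and untreated membranes with purified phycobilisomes for 20 minutes in darkness, pellet, and resuspend for plating. Raise the antenna dose until rates level off. Expect roughly double the untreated rate, versus a third extra from stripping alone. Choose a condition that approaches reconstituted, untreated membranes given 5 µM FCCP.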